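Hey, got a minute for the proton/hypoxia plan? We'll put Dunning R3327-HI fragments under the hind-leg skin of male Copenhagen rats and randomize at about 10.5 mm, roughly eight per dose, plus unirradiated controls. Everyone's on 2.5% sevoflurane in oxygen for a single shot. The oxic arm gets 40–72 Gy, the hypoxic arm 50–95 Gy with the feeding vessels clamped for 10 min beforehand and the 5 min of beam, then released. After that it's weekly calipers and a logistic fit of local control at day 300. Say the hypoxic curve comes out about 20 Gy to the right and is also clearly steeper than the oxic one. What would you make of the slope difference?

The thing to follow is the clonogenic cell, since local control means that none survives to regrow. Each fragment develops its own blood supply, so tumours of 10.5 mm can contain quite different numbers of hypoxic clonogens. Breathing oxygen reaches some of these, but leaves behind those far from vessels or beside closed ones. These resistant cells decide cure at large single doses. Each unclamped tumour therefore has its own curative dose, and pooling them gives a shallow curve.

Ten minutes of clamping lets respiration exhaust the oxygen, bringing all tumours to nearly the same state. The best oxygenated gain the most protection, so the curative doses move upward and bunch together. Uniform protection alone would stretch the dose axis and flatten the curve per gray, so steepening points to reduced variation.

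Cells could also be lost to the clamp itself, but fifteen minutes of ischaemia followed by reperfusion should kill few compared with the many logs killed by radiation. A leaky clamp would add variation and tend to flatten the curve. After release, survivors can regrow or linger in a nodule that calipers cannot distinguish from scar. Three hundred days should reveal most regrowth, and missed recurrences or early animal losses would have to cluster by arm and dose to manufacture the difference.

At the final fit, eight animals per dose define the midpoint much better than the slope. As a rough guide, a slope ratio approaching two is needed to be convincing, ideally with several dose groups showing partial control.

Taking the difference as clear, the likeliest reading is that clamping removes differences in oxygenation between tumours, while the oxic arm retains a variable hypoxic fraction. The modest 20 Gy shift fits this, because the ratio of half-control doses would lie well below the cellular oxygen enhancement ratio of roughly 2.5 to 3. No change in the mechanism of proton killing is needed.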